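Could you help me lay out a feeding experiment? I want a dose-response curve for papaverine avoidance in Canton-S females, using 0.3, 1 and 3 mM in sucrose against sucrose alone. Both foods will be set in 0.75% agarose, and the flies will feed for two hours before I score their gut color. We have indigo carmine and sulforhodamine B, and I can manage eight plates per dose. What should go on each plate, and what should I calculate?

Color every papaverine food with sulforhodamine B at 0.5 mg/mL and every plain food with indigo carmine at 0.25 mg/mL. Alternate their positions across your eight plates, but never exchange the dyes.

Papaverine food can make indigo carmine less visible as time passes. If it carried the blue, a fly that ate only papaverine could appear empty, and one that sampled both foods could appear purely red. Your curve would show too much avoidance, and too few flies would seem to have fed. Averaging the two pairings would still leave half of that error.

Since fixed colors leave dye preference uncanceled, add plates of red sucrose versus blue sucrose and show them beside the curve. Also feed each dyed food alone and dissect some guts to confirm that you can detect it.

For each plate, calculate (red − blue)/(red + blue + purple), which is negative for avoidance. Report colored flies over total flies separately, and require at least 50%.

The fading is a qualitative observation with unknown dose dependence. You can check it by holding blue food with and without 3 mM papaverine through your full storage and feeding period.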